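How many places in a picture attract your memory of a dot? Psychologists often choose a number, then fit that many points to people's errors. If there are really more regions, the points shift to cover them and can land in the wrong places. Passing each response to another person, repeatedly, reveals the regions directly.

The general trouble is that a fit cannot object to what you have stipulated. It can only move the things you have left movable.

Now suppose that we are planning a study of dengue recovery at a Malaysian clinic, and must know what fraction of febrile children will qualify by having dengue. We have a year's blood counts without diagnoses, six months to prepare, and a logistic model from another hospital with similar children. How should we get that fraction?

You may be tempted by expectation-maximisation, which promises prevalence from scores alone. But it stipulates the score distributions of cases and non-cases, just as our psychologists stipulated their count. Only prevalence can move. If the groups' mean scores differ by 0.3, an unrelated shift of 0.03 looks like ten percentage points of dengue. That is probably why the method is unreliable between hospitals. With dengue it usually errs high, so we would risk recruiting too slowly. Averaging the predictions is less biased overall, but drags us towards the old hospital's prevalence.

So we too should observe the thing directly, which here means laboratory-confirmed diagnoses. Test a random sample of eligible children, ignoring their scores. The number needed is 3.84π(1 − π)/d², for prevalence π and margin d. Expecting 30% and wanting ±5 points, we test about 325, spread over the seasons in which we will recruit.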